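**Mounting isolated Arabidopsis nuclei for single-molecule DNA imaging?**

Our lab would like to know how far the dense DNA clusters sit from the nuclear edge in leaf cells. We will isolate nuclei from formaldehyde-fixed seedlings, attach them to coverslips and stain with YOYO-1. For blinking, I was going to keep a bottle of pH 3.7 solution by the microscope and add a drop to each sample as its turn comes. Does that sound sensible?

**Best answer**

I'd skip the bottle, because a jump in acidity may move the very edge you are measuring from. Cultured human nuclei, even after formaldehyde, shed roughly 40% of their volume in acidified water. Lowering the pH slowly disturbs them far less. That is known for HeLa at confocal resolution, so for plants it is a reason to check.

Make up fresh PBS with 10% (w/v) glucose, 40 µg/ml catalase and 0.5 mg/ml glucose oxidase, and seal your stained, RNase-treated nuclei in it. Leave them three to five hours, using a spare preparation to follow the fall toward pH 3.7. Then collect isolated flashes near 490 nm at 1–2 kW/cm². In mammalian cells this also yields fuller images than direct acid, though oxygen depletion could be the reason.

For the check, take confocal stacks of the same nuclei in plain PBS and after the wait, and compare volumes. If you can label seedlings with EdU, compare focus spacing too, remembering that missed foci inflate it. Start with the enzyme mount, and quote distances alongside the volume change you measure.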